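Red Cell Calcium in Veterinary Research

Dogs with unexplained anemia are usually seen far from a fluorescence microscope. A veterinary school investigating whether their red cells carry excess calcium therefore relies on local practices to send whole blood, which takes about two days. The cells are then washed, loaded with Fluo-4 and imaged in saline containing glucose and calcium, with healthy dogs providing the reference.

The usual choice is unchilled heparin, meant to keep calcium available and pumps working, but warm cells burn their fuel and start admitting calcium, which can mimic disease. Arriving with ATP and sound membranes appears to matter more, since the assay saline supplies calcium anyway. Have practices fill citrate-phosphate-dextrose-adenine (CPDA) tubes, refrigerate them promptly and send them at 4°C with identically treated control blood. The supporting evidence is human, limited and mixed across laboratories. Before adopting this for dogs, compare fresh and two-day-old portions from both anemic and healthy animals.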